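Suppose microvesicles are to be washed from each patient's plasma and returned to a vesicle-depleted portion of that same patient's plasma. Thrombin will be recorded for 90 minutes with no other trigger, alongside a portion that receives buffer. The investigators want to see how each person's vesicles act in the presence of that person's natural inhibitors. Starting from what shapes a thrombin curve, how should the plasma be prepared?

Leave each patient's plasma untreated. A thrombin curve reflects the trigger acting against the plasma's inhibitors, including tissue factor pathway inhibitor (TFPI). When weak vesicles are compared in a shared normal pool, TFPI's damping leaves curves unfinished and obstructs measurement. Hence that assay uses TFPI antibody, with neither corn trypsin inhibitor nor added phospholipid.

Here, however, the balance between a patient's vesicles and inhibitors is the object of study. It follows that blockade would change the system of interest, and that a slow curve is part of the answer. Compare each vesicle curve with its buffer control, with TFPI intact.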